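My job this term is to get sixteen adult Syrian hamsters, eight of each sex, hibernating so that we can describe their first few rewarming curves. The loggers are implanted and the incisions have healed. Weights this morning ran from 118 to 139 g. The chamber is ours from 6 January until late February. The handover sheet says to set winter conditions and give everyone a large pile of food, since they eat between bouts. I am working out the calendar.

That pile of food is what would cost me the experiment. Well-supplied hamsters can put off hibernation for about three months, while a dwindling supply pushes them into it. We are not studying spontaneous onset, and curves from rationed animals will answer our question, so I can use that trigger.

First I need our approval to name food restriction in the cold, since failed arousals can be fatal. The vet and I will fix the weight loss and bout length at which we rewarm and refeed.

Taking 6 January as day 0, they get single cages, 5 °C, eight hours of light and ordinary feeding through 26 January, with water at all times. Cutting this short is tempting, but they could then become torpid without managing repeated cycles, probably because their brown fat is not ready. Any animal with doubtful thermogenesis or day-length sensing would need longer.

I want everyone at 115–135 g when that phase ends. The 139 g animal is close to the 140 g mark above which hibernation often goes badly, so I will manage the heavier ones on roughly 8–10 g a day, tuned to their weights.

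On 27 January I remove the caches, spare the nests and serve 10 g. On 28 January they get 5 g, and from 29 January, 3 g daily. Both sexes should start around 6 February, leaving time for just a few cycles.

Those dates reflect a single laboratory's experience, and it is unclear whether the ration means chow or seeds (about 11 versus 17 kcal in 3 g). I will pilot chow beforehand and judge weight loss, onset and recovery from torpor.

Loggers will sample hourly. My sheet gets separate columns for entry and sustained cycling, with success meaning deep torpor followed by spontaneous rewarming. Each torpid animal gets a daily five-minute breathing check, and undetectable breathing means an immediate call to the vet.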